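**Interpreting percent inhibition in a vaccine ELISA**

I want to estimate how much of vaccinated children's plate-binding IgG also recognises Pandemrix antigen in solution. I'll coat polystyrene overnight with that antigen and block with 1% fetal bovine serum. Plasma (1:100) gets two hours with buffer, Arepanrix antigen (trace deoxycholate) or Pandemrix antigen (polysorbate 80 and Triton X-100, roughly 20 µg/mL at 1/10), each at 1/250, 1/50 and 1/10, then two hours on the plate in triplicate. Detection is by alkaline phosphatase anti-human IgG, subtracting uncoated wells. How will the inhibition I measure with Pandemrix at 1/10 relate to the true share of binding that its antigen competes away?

I'll follow the IgG from the tube onwards. During preincubation, some binds soluble antigen and the rest stays free, now accompanied by detergent. Could that detergent disable antibody or strip the coating? Roughly 20 µg/mL is 0.002%, about twenty-five times less than the 0.05% polysorbate routinely used in ELISA diluents and washes. It is well below Triton's micelle threshold and only around that of polysorbate 80, and plasma proteins will bind some of it. These mild detergents would need to remove a substantial part of the specific signal to matter, which is unlikely at this level. They might trim nonspecific sticking, but subtracting similarly treated uncoated wells largely handles that.

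On the plate, free IgG binds the coating, while most complexed IgG stays in solution and is washed away. Some can dissociate and rebind during the two hours, or attach through a spare arm, retaining signal and understating competition. I expect this to be modest with excess multivalent competitor still present. The dilution series checks that excess: similar inhibition at 1/50 and 1/10 indicates saturation, whereas a continuing rise makes the result a lower bound on all the competable binding.

Antibodies recognising only epitopes exposed by adsorption remain on the plate and are detected, correctly counting as uncompeted.

So I expect the inhibition with Pandemrix at 1/10 to approximate the true share its antigen competes away, with little inflation from detergent. I would calculate it as one minus the ratio of background-subtracted competitor and buffer signals, using readings in the linear range.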